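Flow cytometry counts are used to confirm that dendritic cells have been depleted. In inflamed mouse lungs, however, the total can hold steady because inflammatory dendritic cells increase as conventional ones vanish. Any readout that lumps populations together can stand still while its parts change sharply.

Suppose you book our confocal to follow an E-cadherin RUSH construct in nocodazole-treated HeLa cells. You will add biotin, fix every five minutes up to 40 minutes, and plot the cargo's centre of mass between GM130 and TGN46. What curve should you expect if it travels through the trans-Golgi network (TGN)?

Your centre of mass, like that total, combines groups whose contributions can balance. Cargo entering the TGN advances it, while cis cargo, probably topped up from the ER, holds it back. The curve may therefore rise and then flatten near the trans-Golgi at 25–40 minutes, as though cargo never went further.

Such a plateau is compatible with cargo already collecting in the TGN. Experience elsewhere is mixed, so please verify it for your construct. Add coverslips at 60 minutes or later, when the peak should approach TGN46 as the ER drains. Bring us plateau-time samples for immunogold electron microscopy, so that we can count each compartment in more than 15 stacks. Also prepare a soluble reporter bearing a site for the TGN-enriched protease furin. Finding it mostly intact in lysate, but entirely cleaved in medium, would support TGN passage.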